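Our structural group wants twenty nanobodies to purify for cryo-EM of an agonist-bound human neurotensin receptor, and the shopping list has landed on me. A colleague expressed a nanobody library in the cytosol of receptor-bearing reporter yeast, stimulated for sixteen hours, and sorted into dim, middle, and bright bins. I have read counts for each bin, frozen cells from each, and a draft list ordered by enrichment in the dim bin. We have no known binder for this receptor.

The draft assumes that occupying the G protein pocket must darken a cell. Before we spend weeks on purification, I need to question that. Reporter fold change is roughly the fold change in surface receptor times the fraction of signaling each receptor retains. Human receptors often traffic poorly in yeast, and a coexpressed stabilizer can apparently rescue enough to lift maximal output twofold to more than tenfold. Our best reagents could be at the bottom of this list. Other pairs do inhibit, and enhancement has narrow support, so simply reversing the order would be another guess.

With no benchmark, I'll shortlist both tails separately. I'll retransform each candidate and test it beside an irrelevant nanobody at zero and maximal agonist, subtracting background. Bright clones advance if maximal output reproducibly rises about twofold or more with basal unchanged. Dim clones advance if inhibition repeats. Both groups then need to leave an unrelated receptor unaffected and shift agonist affinity. Those checks will decide the final twenty, since brightness cannot establish which conformation is bound.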